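In constitutive α-synuclein (Snca) knockout mice on a mixed B6;129 background, a 75 kdyn T9 spinal contusion leaves stepping worse than in controls, even though more axons survive just above the lesion centre. The gap appears by day 7 and reaches about two points on the nine-point Basso Mouse Scale (BMS). Pre-injury scores and post-injury movement time match those of controls, so neither warns you. Judging tissue protection from BMS alone would miss the spared axons, while histology alone would miss a real walking deficit. Measure both.

One possible explanation is that surviving circuits get too little dopamine drive. Genetic background is a serious rival when controls are bred separately. So first score injured knockouts and true wild-type littermates, blind and drug-free, on days 7 and 14. If there is no gap, use ordinary BMS.

If there is a gap, test for unused stepping capacity on those days:

1. Score both genotypes, then inject the dopamine D1/D5 receptor agonist SKF-81297 at 1 mg/kg intraperitoneally.
2. Rescore blind 15 minutes later, recording whether each mouse steps on its soles (BMS of at least 4).
3. Measure movement time with and without drug to check for general stimulation.

The drug briefly lifts knockouts to about control level on day 7. On day 14 it adds only about one point, but that gets non-steppers stepping. It changes neither control scores nor movement time. This reveals capacity without identifying the cause, because controls start higher and the drug might help any low scorer.

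To separate those possibilities, first try adding wild types with equally low scores, randomizing both genotypes to drug or vehicle, and comparing score changes. If vehicle helps as much as drug, suspect retesting. If the drug helps both genotypes equally, report general facilitation. If it helps knockouts more, measure dopamine release in the lumbar cord before naming the cause. If neither gains, check the dose and lesion and leave the cause open.

The deficit occurs in both sexes and lasts at least about three weeks. With milder contusions, viral α-synuclein knockdown can instead modestly improve hindlimb function. Whether the deficit extends to other Snca knockouts, other injuries or knockdown at this severity isn't established, so first compare with matched controls, drug-free. A benefit from temporarily lowering α-synuclein after injury isn't established either and needs its own test.

Histology and pre-injury scoring in this line need no drug challenge. If your question is how well mice walk unaided, drug-free BMS is the right measure whatever causes the deficit. Build the recovery curve from those scores, and add the challenge when you need to know whether poor walkers can still step.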